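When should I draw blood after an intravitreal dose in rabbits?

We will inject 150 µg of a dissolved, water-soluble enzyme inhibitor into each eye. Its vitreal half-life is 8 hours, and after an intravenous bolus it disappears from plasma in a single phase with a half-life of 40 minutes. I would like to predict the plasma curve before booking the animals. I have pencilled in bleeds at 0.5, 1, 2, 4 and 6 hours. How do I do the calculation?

Extend that schedule, because it could end while concentrations are still rising. Vitreal half-life tells you when drug leaves the vitreous, but an intermediate stage nearly as slow may precede its arrival in blood. Even a rapidly cleared small molecule can then peak at 10–24 hours instead of around 2.

1. Put a transit compartment, B, between the vitreous, A, and the central compartment, C:

   dA/dt = −k1·A

   dB/dt = k1·A − k2·B

   dC/dt = k2·B − k5·C

   Start with A = 300 µg, counting both eyes, and B = C = 0. Plasma concentration is C/V, where V is central volume. Your single-phase decline needs no peripheral compartment.

2. Fix k1 at 0.087 per hour, k5 at 1.04 per hour and V at its intravenous estimate. Make sure those rates came from proportionally weighted fits, so that low concentrations counted.

3. Simulate direct transfer, feeding k1·A straight into C, and also transit with k2 at k1/3, k1 and 3·k1. For slow transit, Tmax ≈ ln(k2/k1)/(k2 − k1) + 1/k5, with the first term becoming 1/k1 at equal rates. Your transit peaks fall at about 7–20 hours, against under 3 for direct transfer.

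4. Keep your early bleeds, since some drugs peak well within one vitreal half-life. Add 8, 12, 16, 20, 24, 36 and 48 hours. If the first sample is highest, the peak may have preceded it.

5. Fit k2 to those plasma results, because your existing data cannot supply it. If you add doses, confirm proportionality and share one k2. Refit V only if it was imprecise, checking that it stays within its original confidence interval.

6. Compare both models on rise, peak and tail. Total AUC is dose/clearance either way, so it cannot decide. If k2 far exceeds k1, direct transfer is enough.

Evidence for transit covers few compounds and results differ among labs, so let that last comparison tell you whether it applies to your inhibitor.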